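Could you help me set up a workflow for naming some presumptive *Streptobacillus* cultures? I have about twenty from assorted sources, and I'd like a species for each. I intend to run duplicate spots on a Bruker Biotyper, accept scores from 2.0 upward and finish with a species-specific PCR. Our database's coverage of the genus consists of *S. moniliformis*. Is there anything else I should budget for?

Budget for sequencing. Your database can award a sister species a passing score, and the PCR can amplify it too. Duplicate spots won't protect you from that.

1. Label passing cultures "*Streptobacillus* sp.", and don't rule out the genus on a low score.
2. Compare roughly 1,480 bases of 16S with type strains. Genuine *S. moniliformis* gives 99.8–100% identity, while sister lineages give around 98–98.6%, so avoid a 97% or 98% cutoff.
3. Combine *groEL*, *recA* and *gyrB* in a maximum-likelihood tree with 100 bootstraps, adding type strains and verified isolates.
4. Resolve leftovers by genome-wide average nucleotide identity to the type strain, calculated both ways. Species divide at 95–96%.

The evidence for false matches covers one lineage and one library version, and other labs' findings are mixed. Make your first batch a local check, with several high scorers and a verified control. If one branches away while the control matches, hold it at "sp." for steps 3 and 4. Give each culture a species name only when it sits within that species' cluster.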